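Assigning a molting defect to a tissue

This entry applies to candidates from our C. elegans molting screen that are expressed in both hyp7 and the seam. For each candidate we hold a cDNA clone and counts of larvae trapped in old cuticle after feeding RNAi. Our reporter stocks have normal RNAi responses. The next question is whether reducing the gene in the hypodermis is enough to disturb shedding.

1. Choose dpy-7syn1 to drive a hairpin, because the native promoter has weak activity in dividing seam cells.
2. Keep the ordinary genetic background. Tissue contact and systemic RNAi do not guarantee shared silencing. This design, apparently with the syn1 variant, can remove most hypodermal GFP and leave scm::GFP looking normal.
3. Assemble the promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR in that order. Use a few hundred base pairs of exon for the arms, which pair to trigger RNAi.
4. Target GFP first, with reporters in both tissues and a red co-marker to identify carriers. Seam sparing rests on thin evidence, and other labs see spread from some tissues, so confirm it at your stage and array dose.
5. Fix each tissue's exposure on siblings without the array. Lengthening it to find faint hypodermal signal can saturate the seam and conceal dimming.
6. Repeat in a sid-1 mutant if the seam fades. Restored fluorescence indicates transport, while persistent silencing suggests promoter leakage.
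7. Substitute the candidate gene and score shedding, using non-carriers as matched controls.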